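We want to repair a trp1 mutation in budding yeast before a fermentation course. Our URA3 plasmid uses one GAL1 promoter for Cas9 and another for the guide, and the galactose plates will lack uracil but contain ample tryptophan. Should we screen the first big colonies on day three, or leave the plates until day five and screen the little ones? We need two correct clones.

Your choice amounts to sorting cells by growth while they bear a load. Whenever that happens, cells that have found a way around the load come out in front. Library deletion strains show the danger: they can survive stress that kills newly made knockouts, probably because earlier growth selected compensating mutations.

Your load is nuclease production and break repair, and with tryptophan supplied, the corrected gene offers little in return. The two promoters can recombine, probably removing part of the editor while sparing URA3. Early picking would therefore enrich for unrepaired cells and make your donor seem ineffective.

Wait for the little ones. With two GAL1 promoters, large colonies tend to be poorly edited, however benign the edit. Plate sparsely, incubate at 30°C, and take eight to twelve small, isolated colonies. Amplify with primers outside the donor arms and sequence to confirm repair. Then remove the plasmid from two correct clones and check that they grow as well as the parent.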